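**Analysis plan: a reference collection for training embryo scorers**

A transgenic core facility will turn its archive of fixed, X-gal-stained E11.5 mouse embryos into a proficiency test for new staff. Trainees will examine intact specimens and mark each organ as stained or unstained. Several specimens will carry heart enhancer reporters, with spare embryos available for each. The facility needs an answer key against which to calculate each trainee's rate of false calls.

The natural first move is to copy the key from the curated annotations. However, certain enhancers annotated for heart and not liver do stain the liver, so that key could fail an observant trainee. Only expert examination and unquantified single-embryo images support this, and its reach among other enhancers remains open. The collection will therefore be checked directly.

1. An experienced scorer, blind to the annotations, will reassess every heart specimen specifically for liver stain. This is the central step, and its calls will form the draft key.
2. Enhancers accessible in human fetal liver will be reviewed first. That priority has yet to prove dependable, and lack of accessibility will exempt no specimen. A blue heart alone will not be taken to imply liver activity.
3. A few spare embryos that also look negative on reassessment will be processed with a known liver-positive embryo and a stained nontransgenic embryo.
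4. Xylene will be left out in case it dissolves the blue product. Embryos will pass through 80% ethanol, 95% ethanol and three changes of 100% ethanol, followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Each step will last 20 minutes.
5. After embedding, 5 µm sections will be cut and imaged in bright field and with H&E. The reader will check the sinusoids, where stain can occur in erythroblast-like cells.
6. The batch will be valid only if blue persists in the positive liver and is absent from the nontransgenic liver.

Sections can demonstrate liver stain, but whether they outperform a careful look at the intact embryo is unsettled. If they alone reveal reporter-specific stain, comparable livers will go ungraded and will not be labelled inactive without histology. If the two readings coincide, the facility will adopt the reassessed whole-mount calls as its key.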